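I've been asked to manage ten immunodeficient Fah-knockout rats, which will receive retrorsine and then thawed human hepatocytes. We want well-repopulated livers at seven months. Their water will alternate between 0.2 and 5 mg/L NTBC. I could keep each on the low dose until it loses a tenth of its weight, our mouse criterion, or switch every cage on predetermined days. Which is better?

Individual treatment appeals to me, but that criterion earned its reputation in a different animal. Any calibration contains the biology it was made on, and will overpromise where that biology is less favourable. Gene delivery vectors coated with the BaEV envelope show this: doses established on ordinary human cells deliver very little to cells carrying only the poorer of its two receptors.

What my criterion probably overpromises is time. Mice endure withdrawal for four to eight weeks, rats for about ten days. Even continuous 0.2 mg/L gives rats only about three weeks. A weight trigger at that dose is untested, but I could easily lose the hosts while waiting for it.

Weight loss doesn't reliably report liver injury in these rats, so predetermined days win. I'll start a week before transplantation and repeat 7 days low, 4 days high. Weekend changes must be covered, as stretching the low phases to nine days kills roughly half. Weighing stays, but only to prompt earlier rescue or a humane endpoint.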